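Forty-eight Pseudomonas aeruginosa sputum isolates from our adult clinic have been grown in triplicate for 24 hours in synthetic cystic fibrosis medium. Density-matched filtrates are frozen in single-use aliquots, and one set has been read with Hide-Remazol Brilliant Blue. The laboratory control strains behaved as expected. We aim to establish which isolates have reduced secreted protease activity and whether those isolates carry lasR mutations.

Hide readings arise when any protease capable of attacking the powder releases dyed fragments. The signal can stay high in a lasR mutant whose casein and elastin degradation has largely disappeared. Enzymes outside LasR control might be responsible, although this is untested. Success with laboratory controls therefore does not validate the existing readings for our isolates.

We will classify unused aliquots on two other substrates. Casein activity will be measured as clearing around 6 mm disks holding 30 µL of filtrate on skim milk agar, after 16 hours at 37°C. Elastin activity will be measured as blank-corrected A495 released from Elastin-Congo Red. Wild-type dilution curves will put both on a relative scale.

Because no universal cutoff exists and validation is limited, clinical parent and mutant pairs will accompany the samples. An analyst unaware of isolate genotypes will draw thresholds between the proficient and deficient controls. A reduced call will require both values to be low and will stand despite a normal hide reading. An intact call will require both to be retained. Other outcomes will be repeated, with unresolved splits listed separately.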